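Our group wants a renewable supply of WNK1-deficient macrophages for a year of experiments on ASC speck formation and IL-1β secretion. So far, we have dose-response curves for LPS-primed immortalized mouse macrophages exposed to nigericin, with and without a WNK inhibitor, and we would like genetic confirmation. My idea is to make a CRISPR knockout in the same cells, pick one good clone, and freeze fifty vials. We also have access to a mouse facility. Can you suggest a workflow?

Bank cells in which Wnk1 is still intact, and delete it just before each experiment. A permanent null is unlikely to emerge from your line, because the extra potassium and chloride loss favors NLRP3 activation and probably kills the cells during cloning. Lines without NLRP3, ASC or caspase-1 yield nulls in roughly a fifth of clones, but you need all three proteins for your readouts.

1. Obtain mice homozygous for floxed Wnk1 that carry CreERT2, and immortalize their bone marrow macrophages.
2. Expand the untreated cells and freeze your fifty vials.
3. Find a 4-hydroxytamoxifen dose that removes WNK1 in 48 hours, judged by immunoblot using a gradient gel and overnight cold transfer.
4. Treat a fresh batch for every experiment, then prime and stimulate promptly, without cloning. Include identically treated Cre-negative cells.
5. Measure LDH release alongside specks and IL-1β.

Primary macrophages from homozygous floxed LysM-Cre mice offer independent confirmation. The case for selection against nulls is still slim, so consider passaging one deleted culture and watching whether the WNK1 band returns.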